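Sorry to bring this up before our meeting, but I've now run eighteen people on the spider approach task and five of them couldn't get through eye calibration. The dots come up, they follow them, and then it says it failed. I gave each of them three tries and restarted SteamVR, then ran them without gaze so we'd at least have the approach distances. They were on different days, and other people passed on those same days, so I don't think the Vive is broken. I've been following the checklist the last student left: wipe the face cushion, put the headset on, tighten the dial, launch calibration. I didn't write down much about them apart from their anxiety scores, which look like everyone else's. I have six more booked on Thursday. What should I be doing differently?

The likeliest problem is headset fit, because your checklist skips lining the eyes up with the lenses and fitting around glasses. Retrying or restarting won't help if the cameras still have the same poor view. I agree that the Vive is probably fine, and collecting the approach distances was sensible.

On Thursday, work through these in order, changing something before each retry:

- Fit the headset before tightening it. Have them slide it until text is sharpest, then set the top strap and tighten the dial. Turn the lens spacing (IPD) knob until the calibration screen's guide is satisfied.
- Check for glasses. They can push the rubber light-blocking flaps at the bottom of the headset against its lenses, covering the tracker's infrared illuminators even when the picture looks fine. Fold the flaps down as the headset goes on, check that they stay down, and calibrate with glasses on. This often helps, but reflections and frames can still hide the pupil, so also clean and reseat the glasses, and adjust the lens distance to make room. If that fails, try their own contacts, or no correction, but only if they can see the spider clearly.
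- Look for mascara, eyeliner, or low lids and lashes. Offer makeup remover, or shift the headset slightly up or down, and ask them to keep their eyes comfortably wide.
- Wipe the lenses and their rims with a microfibre cloth, and let the headset warm up so it doesn't fog, especially on cold days and before the first session.

Message your six now, asking them to skip eye makeup and wear contacts if they have them, since glasses reduce accuracy even after a pass. Practise beforehand on a colleague who wears glasses. If you can display live validity for each eye, you'll see straight away which adjustment helps. After a pass, have people look at a few known points to check that gaze lands on them.

If it still fails after five minutes, run them without gaze as before, since a few people just won't track. For everyone, record eyewear, makeup, IPD, number of attempts and what helped.

Your earlier five still count for approach distance. If your ethics approval allows, ask them whether they wore glasses or eye makeup, and bring that and the revised checklist to our meeting. You were right to raise it now.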